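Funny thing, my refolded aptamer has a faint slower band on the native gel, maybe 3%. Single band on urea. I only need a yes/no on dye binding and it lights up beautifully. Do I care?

No, not for a yes/no on dye binding. A single band on urea says the RNA is essentially one length and intact, so the slower native band is most likely a little dimer or an alternative fold. Both are common after refolding, especially at the concentrations used for gels, and 3% is a clean result.

The only way it could mislead you is if that minor species produced all the fluorescence, which is unlikely with a strong signal. As long as you're well above dye alone, and ideally above an unrelated RNA in the same buffer, call it a yes and carry on.

If you later need a Kd, brightness or a structure, there are two easy things to try:

- To see which band binds, soak a native gel in your dye, around 1 to 10 µM in binding buffer, for 15 minutes. Image it before using a general RNA stain, and the main band should light up.
- To reduce the extra band, refold at about 1 µM or less. Heat to 90 °C for two minutes without magnesium, snap-cool on ice, then add magnesium and leave it at room temperature for 15 minutes. A band that shrinks on dilute refolding was probably a dimer.

For now, keep your refolding protocol as it is.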